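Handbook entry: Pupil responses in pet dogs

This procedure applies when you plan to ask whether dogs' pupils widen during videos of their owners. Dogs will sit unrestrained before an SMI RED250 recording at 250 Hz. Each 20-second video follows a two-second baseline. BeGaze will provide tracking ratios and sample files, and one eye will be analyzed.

1. Measure that eye's coverage in every trial and baseline: raw, positive-diameter, non-blink samples divided by seconds × 250. In head-free human RED250 recordings, gaps labeled as blinks let near-perfect ratios hide about a third of one eye's signal going missing.
2. Find each period's longest blink. Whether dogs' recordings behave likewise is unsettled, but if so, badly incomplete trials would pass.
3. If multi-second gaps appear, first try excluding trials with blinks over 5,000 ms (500 ms in baselines). Drop poorly covered trials too, because shorter gaps accumulate.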